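A ligand lying flipped in its pocket will usually get a receptor model dropped from a drug screen. That model may nevertheless pick out active compounds better than the crystal structure, possibly because its pocket accommodates other chemical families. Filters based on the textbook picture lose good candidates without ever testing them.

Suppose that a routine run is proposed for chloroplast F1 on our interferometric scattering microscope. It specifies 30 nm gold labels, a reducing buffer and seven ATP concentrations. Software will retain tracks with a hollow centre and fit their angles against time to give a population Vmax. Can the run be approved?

A filled-in track, like a flipped ligand, is being rejected on looks. In conventional F1 assays, this can remove most rotors and leave slower ones, cutting Vmax by about a fifth without disturbing Km or the fit. Suspect an underestimate on this instrument too, and approve the run with these changes.

1. Track all labels, and include a chamber lacking ATP.
2. Obtain forward power F and reverse power R from the spectrum of x + iy, omitting drift frequencies.
3. Require sum(F − R)/sum(F + R) of at least 0.15, increasing it until controls rarely pass.
4. Fit a Gaussian to F − R for speed, since noisy angle traces lose turns.
5. Compare hollow and filled tracks for bias, and fit kinetics to all accepted rotors.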